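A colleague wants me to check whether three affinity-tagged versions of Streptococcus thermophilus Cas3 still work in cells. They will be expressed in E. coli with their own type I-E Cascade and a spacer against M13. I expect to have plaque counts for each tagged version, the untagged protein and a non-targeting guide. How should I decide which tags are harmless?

Few plaques might not mean working Cas3. In the Aggregatibacter actinomycetemcomitans I-F1 system, Cascade alone suppresses M13. That isn't established for mine, but Cascade plus empty vector is a cheap addition, whereas my non-targeting guide removes binding along with cutting.

I'll run that strain in triplicate beside the others, with identical guide, host and induction. If untagged Cas3 protects well beyond it, allowing for scatter, I'll judge the tags within that gap. If they overlap, I'll try transformation with a multicopy target plasmid, again counting only interference beyond Cascade alone.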